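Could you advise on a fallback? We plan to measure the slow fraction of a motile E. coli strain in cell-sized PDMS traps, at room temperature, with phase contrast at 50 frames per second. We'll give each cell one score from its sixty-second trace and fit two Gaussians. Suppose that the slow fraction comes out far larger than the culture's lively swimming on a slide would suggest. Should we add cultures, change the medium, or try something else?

Before changing the biology, consider what one score per trace assumes, namely that each subject behaves the same way throughout. When subjects take turns being active and inactive, the inactive category collects everyone who was observed during an off period. Adding subjects makes that count more precise without making it a count of the permanently inactive.

Your traps are such a setting. A bacterium that is perfectly able to swim can spend a long stretch barely moving in one, and then resume. That pushes the fitted slow fraction upwards, and could send you optimising a medium that was fine. How much of the gap it explains has to be measured.

I would reanalyse the same videos to separate cells that are sometimes slow from those that always are. Take the intensity standard deviation over a sliding five-second window and divide it by the empty-trap value. Pool with equal weight per cell and, if two modes emerge, use the crossing of the weighted Gaussians as a threshold. Count the cells that are below it nearly all the time, divide by all cells, and compare that with your original estimate. Then repeat using only the first 15 and 30 seconds. If the fraction is still dropping at sixty, call it an upper bound and record for longer.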